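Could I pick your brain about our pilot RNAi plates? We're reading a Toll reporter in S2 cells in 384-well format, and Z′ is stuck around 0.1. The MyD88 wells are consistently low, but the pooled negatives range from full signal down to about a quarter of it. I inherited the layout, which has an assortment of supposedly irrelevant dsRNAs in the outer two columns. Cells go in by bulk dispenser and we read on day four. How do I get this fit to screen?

My best bet is evaporation, since your negatives sit in the wells that dry most over four days. The other strong suspect is that some of those dsRNAs aren't neutral. Consistently low MyD88 wells suggest the RNAi itself works.

First, replot your existing negatives by position and by dsRNA identity, keeping firefly and any normaliser separate. Then work through these causes.

1. If signal falls towards the corners and outermost column, it's an edge effect. Fill the outer two rows and columns with medium, scatter controls through the interior, and incubate unstacked in a humid box.

2. If the same dsRNAs are always low, look up their targets and off-target matches. A falling normaliser suggests lost viability or a toxic prep, while a firefly-only drop suggests an effect on the reporter. Watch for Relish, which may have been labelled irrelevant to Toll. A Spätzle-induced Drosomycin reporter in S2 cells can need it as well as Dorsal, even when upstream Imd components such as kenny are dispensable. This varies between labs, so compare any Relish wells with their neighbours. Replace the assortment with one validated GFP or lacZ prep at the library's dose.

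3. If you see stripes or a gradient in dispensing order, suspect settling cells or a partly blocked channel. Break up clumps, keep the suspension gently mixed, prime generously and spin plates briefly.

If identity and position are confounded, two plates will settle it. Fill one entirely with induced cells and GFP dsRNA, and randomise replicates of the old negatives, GFP and MyD88 across the interior of the other.

Should the uniform plate show patternless noise, transfect in bulk before dispensing or use a stable reporter line, and titrate the inducer for a wider window. Day three is also worth testing if knockdown holds up.

Before screening, run at least 16 GFP and 16 MyD88 wells per plate on three separate days. Aim for Z′ of 0.5, although a steady 0.3 to 0.4 is workable for RNAi in duplicate. If your library is already plated to the edges, validate those wells too.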